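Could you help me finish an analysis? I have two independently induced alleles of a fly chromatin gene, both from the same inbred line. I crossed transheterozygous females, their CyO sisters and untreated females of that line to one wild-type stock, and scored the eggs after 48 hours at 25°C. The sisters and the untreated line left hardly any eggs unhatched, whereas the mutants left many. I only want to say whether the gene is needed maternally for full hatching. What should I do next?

The usual approach compares hatch rates directly, and it fails when the inbred parent is subfertile, since the answer then depends on the control chosen. Timed embryos must then be staged to separate the defects. Your untreated line hatches as well as the healthy sisters, so that problem is absent.

Go ahead with your counts. Calculate one minus the fraction unhatched for each genotype, and report the mutant's shortfall against both controls with confidence intervals. With wild-type fathers and independent alleles, a clear shortfall supports a maternal requirement without any staging.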